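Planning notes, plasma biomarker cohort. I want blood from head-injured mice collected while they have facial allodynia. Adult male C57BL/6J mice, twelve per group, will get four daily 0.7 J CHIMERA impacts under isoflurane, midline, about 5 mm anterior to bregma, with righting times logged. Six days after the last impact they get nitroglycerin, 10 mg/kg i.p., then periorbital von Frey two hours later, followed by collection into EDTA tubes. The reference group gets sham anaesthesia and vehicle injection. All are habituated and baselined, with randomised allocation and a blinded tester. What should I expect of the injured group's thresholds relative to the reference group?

Most of this forecast rests on the nitroglycerin. At 10 mg/kg it usually lowers periorbital thresholds even in uninjured mice, and two hours falls within its active window. My reference animals get neither drug nor impacts, so I don't need injury-induced sensitisation to last six days for the groups to separate. I won't be able to apportion the difference, or any plasma change, between injury and drug, but my stated aim is to collect blood from injured mice while they are allodynic.

Could they be too subdued to withdraw? Nitroglycerin lowers blood pressure and activity, but the acute circulatory effect should have largely passed by testing. The isoflurane will be long gone, and the shams share that exposure. Repeated 0.7 J impacts may slow righting on the day, yet I wouldn't expect them to abolish a simple head withdrawal nearly a week later.

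The impact position is harder to dismiss. Five millimetres anterior to bregma puts the piston over the olfactory bulbs and frontonasal region, roughly between the eyes, so I will be striking the skin I later test. Four blows could crush small ophthalmic nerve branches against bone, and damaged axons would not recover in six days. Nitroglycerin cannot amplify a touch that never reaches the brainstem, so a numb patch could give normal or raised thresholds. However, that needs substantial loss of input from a blunt midline blow, with the supraorbital nerves emerging to either side. Partial damage and bruising are more likely to leave the area tender. Numbness is a risk in some animals, but less plausible across all twelve.

I expect clearly lower thresholds in the injured group than in the reference group, and I'm fairly confident of the direction, though less so of the size. I'll add one periorbital reading just before injection on day six, so that any mouse whose threshold has risen well above its own baseline is flagged before its plasma is labelled allodynic.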